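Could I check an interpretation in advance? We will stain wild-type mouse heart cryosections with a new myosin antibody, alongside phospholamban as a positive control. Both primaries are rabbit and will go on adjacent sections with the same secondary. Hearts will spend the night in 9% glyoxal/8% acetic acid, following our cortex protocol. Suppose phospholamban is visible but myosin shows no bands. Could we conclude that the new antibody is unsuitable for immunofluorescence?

A dead secondary would be most people's first thought, but visible phospholamban with the same secondary would exclude that.

I'm more concerned that the tissue preparation comes from another organ and is being vouched for by a single marker. Transplanted recipes can bring ingredients that the new tissue tolerates badly, and the harm needn't fall equally on every target. A surviving control then makes a preparation problem look like a detection problem.

Your cortex fixative sets up just that situation. In mouse heart it abolishes sarcomere staining and shrinks the fibres, while staining of the sarcoplasmic reticulum, where phospholamban sits, suffers less from acid. We don't know the mechanism. You should expect missing bands even with an excellent myosin antibody, so that outcome wouldn't justify rejecting yours.

Test it on hearts fixed in plain 3% glyoxal, with no acetic acid or ethanol. Acid is an optional variable in this tissue, and even 0.8% removes most N-cadherin contrast. For 50 mL, combine 3.75 mL of 40% glyoxal with 46.25 mL PBS. Perfuse the left ventricle with PBS followed by fixative, and immerse overnight at 4°C. Before staining, permeabilize sections for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20. Run brief and overnight paraformaldehyde controls too, and blame the antibody only if it also fails in these preparations while an established myosin antibody gives bands.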